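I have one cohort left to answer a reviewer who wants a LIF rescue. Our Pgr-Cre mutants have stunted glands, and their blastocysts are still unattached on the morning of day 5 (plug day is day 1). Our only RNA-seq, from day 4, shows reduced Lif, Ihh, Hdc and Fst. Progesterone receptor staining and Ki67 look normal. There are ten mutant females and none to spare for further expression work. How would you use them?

Give the LIF on day 5. Your transcripts show a muted progesterone response, which normal receptor and Ki67 staining do not rule out. Such a uterus may need an extra day of priming, so copying the natural day 4 pulse risks spending your last cohort on a false negative.

Split the females evenly. At 09:00 on day 5, inject five intraperitoneally with 50 µg LIF and five with vehicle. Collect both groups after blue dye on day 6, count the bands, and stain for COX2 around the embryos. Keep the vehicle group even with so few animals, because some mutants may attach late by themselves.

Day 5 is the best single bet, although it is borrowed from just one comparable line. A negative result would leave the question open until you can check whether the progesterone targets ever recover.

If it works, claim attachment only, as the decidua may still be defective. With future litters, you can test whether longer priming restores decidualization by inducing diapause with ovariectomy and daily progesterone, then reactivating with estradiol and LIF.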